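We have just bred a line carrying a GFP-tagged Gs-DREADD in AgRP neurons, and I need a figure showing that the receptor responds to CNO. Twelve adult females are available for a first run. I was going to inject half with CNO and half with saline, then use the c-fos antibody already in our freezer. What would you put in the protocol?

Build the figure around phosphorylated CREB (pCREB). Unlike Gq, Gs can activate CREB in these neurons without detectably inducing c-fos, so your stain could make a good line look dead.

Dose fed mice shortly after lights-on with saline or CNO (1 mg/kg intraperitoneally), and perfuse two hours later. Immunostain pCREB and GFP, then calculate each animal's percentage of GFP cells containing pCREB. Use that difference and its variability to size the definitive experiment. Supporting evidence is limited, so check c-fos on adjacent sections, expecting little change.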